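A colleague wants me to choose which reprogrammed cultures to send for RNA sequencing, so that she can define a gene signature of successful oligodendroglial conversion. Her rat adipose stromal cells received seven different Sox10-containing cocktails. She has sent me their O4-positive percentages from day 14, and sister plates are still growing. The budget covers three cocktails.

Ordinarily I'd take the top three O4 scores, but Sox10 alone induces O4 and proliferation, so her signature could describe unconverted cells. I'll choose from the sister plates at four to six weeks, because converted cells only begin appearing at three to four. I'll stain myelin-associated glycoprotein (MAG), which appears early in conversion and, unlike MBP, MOG, CNPase and O1, is absent beforehand. The cocktails with the highest percentage of small, branched, MAG-positive cells get sequenced, provided they beat Sox10-only wells and vector-only wells stain negative.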